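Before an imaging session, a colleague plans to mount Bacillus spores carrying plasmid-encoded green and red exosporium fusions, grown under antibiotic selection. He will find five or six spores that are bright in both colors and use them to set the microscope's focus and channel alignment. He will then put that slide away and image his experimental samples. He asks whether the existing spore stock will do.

The stock will do. Plasmid-borne exosporium fusions do leave some spores dark, even when nearly all retain resistance, and two plasmids give a mixture of double, single and absent labels. That matters when someone reports a labeled percentage or interprets dark spores as natural variation. For such work, the usual choice is a single integrated copy and a direct count of spores selected in brightfield.

Here, the slide only has to supply five or six bright objects. No proportion is taken from it, and a dark neighbor changes neither the focal position of a bright spore nor the offset between its two images. Integration would cost time and give a dimmer signal, while the plasmids' brightness is useful for this job.

He should pick well-separated spores visible in both channels, keep the exposure below saturation, focus, and align the channels as he normally would. There is no need to count dark spores or patch colonies. The plan can go ahead unchanged with the existing stock.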